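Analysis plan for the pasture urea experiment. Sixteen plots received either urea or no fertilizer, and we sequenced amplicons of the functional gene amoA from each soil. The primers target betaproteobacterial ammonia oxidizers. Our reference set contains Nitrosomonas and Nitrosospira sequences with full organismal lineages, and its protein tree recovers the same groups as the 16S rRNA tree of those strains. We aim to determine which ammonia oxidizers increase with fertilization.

We will classify OTU representatives against the existing organismal lineages with mothur's classify.seqs. Adding gene clades to every rank is useful when a gene's history conflicts with taxonomy, as with nrfA, because similar references then carry unrelated names and split the bootstrap vote. Here the amoA and 16S trees recover the same groups, so similar references already share names and prefixes would add little. We will choose the bootstrap cutoff using held-out references, report each OTU's deepest supported taxon, and compare relative abundances between fertilized and unfertilized plots.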